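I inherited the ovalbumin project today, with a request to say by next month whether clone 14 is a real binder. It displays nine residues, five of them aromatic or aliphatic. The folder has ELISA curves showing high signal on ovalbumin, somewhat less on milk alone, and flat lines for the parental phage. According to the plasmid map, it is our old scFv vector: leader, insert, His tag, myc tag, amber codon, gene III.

Those tags put a long stretch of extra residues between a small hydrophobic peptide and p3. That arrangement can bind blocked wells even when the peptide itself discriminates well. I was tempted to trust the flat parental curves, but they only tell me the vector is clean without this insert. A panel of decoy proteins would not separate peptide from linker either.

So I need the same nine residues in a different context. I'll design inverse PCR primers to leave leader, peptide, three alanines and p3, with the amber gone. Losing the tags costs me nothing with anti-phage detection.

Then I'll quantify virions, match the stocks, and dilute four preparations across ovalbumin and milk wells: clone 14 in each vector, and each vector without peptide.

Lower background with preserved ovalbumin binding means I keep it and order synthetic peptide for confirmation. Unchanged background sends me to look at plastic and milk binding. Lost target binding means trying more spacer. The precedent is slim, so I won't promise a rescue before seeing the plate.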